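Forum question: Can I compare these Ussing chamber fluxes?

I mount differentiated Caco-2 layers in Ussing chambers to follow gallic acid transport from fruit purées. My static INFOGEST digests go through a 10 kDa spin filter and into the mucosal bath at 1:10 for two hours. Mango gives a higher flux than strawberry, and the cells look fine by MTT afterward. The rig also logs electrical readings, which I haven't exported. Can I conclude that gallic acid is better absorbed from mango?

Best answer: That conclusion could end up ranking your purées by how much they loosen cell junctions. Although a 10 kDa membrane removes intact enzymes, what passes through can collapse resistance at 1:10 while MTT stays reassuring. An Ussing chamber counts that leakage as flux, just as an insert plate does.

Export the resistance logs and calculate 100 × (digest final/digest initial)/(control final/control initial), using chambers with bath solution alone as controls. You need at least 80%, and the same for viability.

If they fail, start again from clarified digest and spin it through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. Sterile-filter it and use it at 1:10, where the barrier usually holds. Don't assume 1:5 is safe, since some foods pass and others fail. Check gallic acid recovery across the membrane too.

Not every lab sees the same behavior, and polyphenol-rich foods need their own validation, so trial each purée in your bath solution beside digested water. If water fails, suspect digestive fluid components. If only fruit fails, suspect the fruit. Either way, dilute more.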